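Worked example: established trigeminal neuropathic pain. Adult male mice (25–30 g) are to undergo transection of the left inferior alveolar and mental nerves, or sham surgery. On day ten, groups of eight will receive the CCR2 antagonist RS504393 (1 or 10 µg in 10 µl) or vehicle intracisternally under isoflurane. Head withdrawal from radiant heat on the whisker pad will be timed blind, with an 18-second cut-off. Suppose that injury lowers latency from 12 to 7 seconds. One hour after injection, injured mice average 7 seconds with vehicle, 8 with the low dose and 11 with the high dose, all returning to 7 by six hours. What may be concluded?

The measured latency includes the time for heat to warm the skin, for afferents to fire, for the trigeminal nucleus to relay the signal, and for the head to move. The whisker pad is supplied by the infraorbital nerve, which was not cut, so the fall from 12 to 7 seconds represents hypersensitivity in neighbouring, intact territory. All the means lie well below the 18-second cut-off, so truncation should matter little.

The antagonist enters cerebrospinal fluid beside the medulla, where it can reach the trigeminal nucleus but also motor and arousal circuits. Slowed movement could therefore lengthen latency. However, the movement itself takes a fraction of a second, and most of the latency is heating time. Adding four seconds would require marked sedation or motor impairment, which is not an expected result of CCR2 blockade and should be conspicuous. A dose-related return towards the normal latency fits reduced hypersensitivity better. Unchanged latencies in dosed sham mice, or normal rotarod performance, would confirm this. Residual isoflurane and the injection itself are covered by the vehicle group, which remains at 7 seconds.

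The drug also spreads along the neuraxis, enters tissue and clears into blood, so the injection does not identify the responsible cells. At nominally 2.4 mM in the high-dose syringe, local exposure could also be high enough to engage other targets, which limits certainty about the receptor without undermining the behavioural effect. Clearance readily explains the return to 7 seconds by six hours.

The supported conclusion is that intracisternal RS504393 transiently and dose-dependently reduces established heat hypersensitivity. The high dose reverses about 80% of the five-second deficit, while the low dose's 20% is less certain without the scatter. This supports a continuing role for CCR2 signalling, probably in the medullary dorsal horn, in maintaining hypersensitivity at day ten, without showing lasting recovery or relief of spontaneous pain.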